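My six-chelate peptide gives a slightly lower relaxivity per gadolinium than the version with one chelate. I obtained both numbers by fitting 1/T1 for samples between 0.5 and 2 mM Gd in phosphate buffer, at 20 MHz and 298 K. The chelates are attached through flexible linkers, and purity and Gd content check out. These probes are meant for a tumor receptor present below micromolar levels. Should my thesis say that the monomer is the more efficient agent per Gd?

You cannot conclude that yet. When a monomer equals or beats its multimer per Gd, suspect that it is assembling into larger, slower species. Its millimolar relaxivity could be around double its dilute one, enough to reverse your ranking. Meanwhile, flexible linkers let a multimer's chelates move independently, so its extra mass may add little.

Remeasure both compounds at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd. Give every sample its own relaxivity by subtracting the buffer rate from 1/T1 and dividing by its concentration. Run several blanks and dilute replicates, because a wrong background creates a trend of its own.

Now inspect r1 against log concentration. Constant values justify your original fits. Rising values mean that your thesis should show the curves and rank the probes at the dilute plateau, multiplying the hexamer's value by six for the comparison per molecule.

This explanation rests on relaxation data from few peptides, without direct sizing. A hump near 40 MHz in a field profile of your concentrated monomer would support it.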